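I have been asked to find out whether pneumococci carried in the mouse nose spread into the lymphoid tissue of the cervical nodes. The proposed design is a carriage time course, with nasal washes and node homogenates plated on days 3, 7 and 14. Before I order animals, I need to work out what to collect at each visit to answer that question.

A colony will tell me that something viable came out with the node, but I need its location too. In young mice given Bordetella pertussis intranasally, some strains yield upwards of a hundred colonies per mouse from lung-draining nodes on day 5, while sections reveal bacteria only at the capsule or beyond it. I don't know that pneumococci do this, so I will check.

The main change is to reserve separate, matched nodes for microscopy on every plating day. I can detect the bacteria with antiserum, remembering that it labels debris too. If I use a fluorescent reporter strain, I must confirm that recovered colonies still carry the reporter.

One serviceable preparation is 24 hours in 4% paraformaldehyde followed by 24 hours in 30% sucrose, both at 4°C. I will cut 10 µm longitudinal cryosections and stain with anti-B220, anti-CD3 and DAPI. That maps the lymphocyte zones without specifically labelling capsule or lymphatics. I will tile whole sections at 40× and keep four tallies: B-cell zones, T-cell zones, on or just under the capsule, and surrounding tissue.

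An empty interior means little unless I have searched enough of it. I will sample several depths and multiply colonies per node by the fraction of node volume imaged. That estimates how many bacteria I should see if they were inside. If the answer is just one or two, I will keep cutting.

I will also trim and rinse nodes from about three colonized mice, leaving the capsules intact, and plate nodes, trimmings and rinse separately. If much of the growth comes away, routine trimming is worth trying, with each fraction reported. If it stays with the node, it could still be capsular, so sections must decide.

I will report entry for intact bacteria in the lymphocyte zones, and a mainly peripheral distribution if a sufficient search finds them only at the edges. My order will include imaging animals for all three days.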